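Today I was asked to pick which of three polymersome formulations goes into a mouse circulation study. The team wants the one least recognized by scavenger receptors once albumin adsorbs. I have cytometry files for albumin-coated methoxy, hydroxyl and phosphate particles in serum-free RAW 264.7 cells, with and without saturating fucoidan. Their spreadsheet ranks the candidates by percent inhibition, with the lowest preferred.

My choice depends on whether low inhibition really means low recognition. Under these conditions, fucoidan can increase uptake of all three surfaces when they carry no protein. A candidate with zero apparent inhibition could therefore have substantial blockade offset by enhancement, and I might send the wrong one into mice.

These files cannot separate the two effects, and I have no established factor to borrow. I need a rerun of each formulation, bare and coated, with and without fucoidan, on washed cells without serum. I will check saturation, viability and surface SR-A1.

For every replicate, I will subtract cell background and take fucoidan-to-vehicle ratios of the medians, then test the coating interaction on the log scale. I will favor a candidate whose bare and coated forms rise together. One that stays flat or falls while its bare form rises needs a knockdown check.

I won't rank on small differences in R(coated)/R(bare), since that presumes equal enhancement. I also want uptake measured in serum before committing animals, because this behavior may not carry over.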